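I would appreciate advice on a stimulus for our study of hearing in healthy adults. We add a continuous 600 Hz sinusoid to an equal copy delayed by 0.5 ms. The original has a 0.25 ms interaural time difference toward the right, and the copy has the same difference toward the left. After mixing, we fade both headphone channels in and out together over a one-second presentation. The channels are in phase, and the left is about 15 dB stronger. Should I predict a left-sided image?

Yes, you can predict the left from those measurements. That reasoning fails for overlapping broadband noises when level differences alternate across frequency. Such noises also fluctuate within each cochlear band, and timing during the rises favors the earlier sound, which plausibly explains why it dominates.

Your source is a single steady sinusoid. There are no other bands to contradict its level difference and no random envelope fluctuations. Fading the channels together after mixing also leaves no earlier onset. Each ear simply receives one tone, described by its amplitude and phase.

Verify the levels using the gain 2|cos(πfτ)|, where f is 600 Hz and τ is the separation between copies at that ear. On the right, τ is 0.75 ms and the gain is about 0.31. On the left, τ is 0.25 ms and the gain is about 1.78. Their ratio corresponds to your 15 dB.

With no phase difference, that imbalance determines the side. Run the experiment as planned, adding a pointer-matching task if you need to know how far left the image lies.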